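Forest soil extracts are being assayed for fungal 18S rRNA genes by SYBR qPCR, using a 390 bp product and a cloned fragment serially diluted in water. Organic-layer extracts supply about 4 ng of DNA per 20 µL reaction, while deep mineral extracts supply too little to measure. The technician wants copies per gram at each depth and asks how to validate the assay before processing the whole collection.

Most people would first inspect the standard curve and dilute some extracts to test for inhibition.

**1. What can those checks miss?**

The clean standards may be the weak amplifiers. Long products can amplify inefficiently when total DNA is scarce, even with a respectable calibration slope. Organic-layer counts would be inflated, while mineral extracts might behave like the standards, exaggerating the decline with depth.

**2. How can the wells be made comparable?**

Supplement the entire master mix with carrier DNA that the primers cannot bind, starting at 0.05 ng/µL final. Supplementing only the standard diluent leaves the mineral extracts mismatched. Because support is limited and mixes differ, try 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and both layers.

**3. Which dose should be kept?**

Keep the lowest that aligns individual-well efficiencies. After estimating each raw curve's baseline, regress log10 fluorescence on cycle for four to six exponential cycles and calculate 100 × (10^slope − 1). Look for agreement within 70–110%, negative blanks and unchanged melt peaks. Test inhibition separately.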